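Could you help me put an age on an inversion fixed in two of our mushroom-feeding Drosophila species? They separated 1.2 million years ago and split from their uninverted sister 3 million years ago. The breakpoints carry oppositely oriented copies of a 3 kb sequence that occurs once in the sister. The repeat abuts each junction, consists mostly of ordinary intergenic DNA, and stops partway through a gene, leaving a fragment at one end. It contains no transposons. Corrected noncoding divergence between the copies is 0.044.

Repeats like yours arise when a chromosome's two strands break at offset positions and repair fills in the overhangs as the segment is reinserted backward. Whatever lay between the nicks ends up at both junctions, and the copies start diverging when the inversion forms.

Divergence overstates an inversion's age when it has instead separated an older tandem pair, which typically shows up as a complete gene at each end. Your repeat is an arbitrary piece of intergenic DNA and part of a gene, running right up to the junctions. That is the structure staggered breaks leave, so go ahead with the ordinary clock.

1. Use the noncoding divergence you already have, K = 0.044.
2. Take the Drosophila neutral rate, r = 0.011 per site per million years per lineage.
3. Calculate T = K/(2r) = 0.044/0.022 = 2 million years.
4. Attach an interval reflecting the number of aligned sites and uncertainty in the rate.

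The estimate sits comfortably between your species splits at 1.2 and 3 million years. Report that the inversion and its duplication arose together about 2 million years ago.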